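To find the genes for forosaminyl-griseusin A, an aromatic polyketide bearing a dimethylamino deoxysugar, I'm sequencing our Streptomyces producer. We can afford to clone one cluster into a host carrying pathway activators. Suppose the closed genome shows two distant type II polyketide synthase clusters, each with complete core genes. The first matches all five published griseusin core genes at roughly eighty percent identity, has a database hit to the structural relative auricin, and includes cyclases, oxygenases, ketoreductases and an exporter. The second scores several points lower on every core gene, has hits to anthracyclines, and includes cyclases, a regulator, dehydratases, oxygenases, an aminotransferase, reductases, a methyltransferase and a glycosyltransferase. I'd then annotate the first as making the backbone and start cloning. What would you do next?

Eighty percent identity to the griseusin core genes makes the first cluster tempting, but ranking by similarity works best when the compared genes determine what distinguishes the product. Type II core enzymes mainly set chain length and early folding. Griseusin and many anthracyclines both arise from chains of ten building blocks, so either core could plausibly supply your backbone. A few points of identity can reflect ancestry as easily as chemistry, and matching five out of five says nothing about the rest of the pathway.

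The database hits do little to settle it. Auricin is a relevant relative, but that hit may rest on the same conserved genes. The anthracycline hits hardly count against the second cluster, since anthracyclines also carry amino deoxysugars and would match through their sugar genes. Nor is an assembly gap likely to be hiding anything in a closed genome.

Your molecule offers a better discriminator. Making forosamine requires dehydratases and reductases to remove hydroxyl groups, an aminotransferase to install nitrogen, and a methyltransferase to dimethylate it. A glycosyltransferase must then attach it. The second cluster has all these kinds of enzyme, while the first, as described, has no evident sugar pathway.

It remains possible that the first makes the backbone and borrows the sugar machinery, since enzymes share a cytoplasm however distant their genes are. Even then, cloning it alone risks giving you only an unglycosylated product, because activators cannot switch on genes that are absent.

I would hold off on the annotation and spend the cloning budget only after disrupting each cluster's ketosynthase separately in the producer. Use in-frame changes that spare downstream genes, and follow the compound and its aglycone by LC-MS. I moderately favour the second cluster, although results differ between labs on whether tailoring genes point to the backbone's source, and am much surer that the scores cannot decide. If its disruption abolishes production, clone the second. If only the first ketosynthase is required, your construct will probably need that cluster plus the sugar genes.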